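A fluorescent tag, snipped from its protein in a yeast cell's digestive compartment, tells biologists that internal membranes are being recycled. The chemical DTT provokes this recycling but probably also obstructs the snipping. It can therefore seem a weaker trigger than starvation even when it is stronger.

Errors can run upward too. Destroying certain gene-activating helpers can make cells produce more protein from an introduced gene. When researchers measure that protein on chromosomes, the surplus possibly disguises a weakened grip, and the helpers seem unnecessary. Both measurements rely on a service performed by the very system being disturbed.

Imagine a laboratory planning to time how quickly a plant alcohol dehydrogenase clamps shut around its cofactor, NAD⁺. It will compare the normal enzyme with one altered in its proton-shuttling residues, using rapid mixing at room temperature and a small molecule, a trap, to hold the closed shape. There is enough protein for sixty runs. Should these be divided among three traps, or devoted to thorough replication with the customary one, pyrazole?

The service here is proton removal. Pyrazole must lose a proton after it binds, much as the yeast tag must be cut after delivery. If the alteration delays that step, a briskly closing enzyme will appear sluggish. Direct evidence is limited to one mutant, so in the plant enzyme this remains a suspicion.

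Chromosome researchers can compensate by adjusting the dose that switches on their gene. No dose of trap, however, can hasten a step that begins only once the trap is bound. The laboratory should divide its runs among pyrazole, trifluoroethanol and caprate, the last of which has no proton to lose. After confirming that each binds, it should follow both proteins' own fluorescence, excited at 295 nm, at several cofactor and trap concentrations. Closing that occurs before a trap arrives must be equally fast with all three. If the observed rates disagree, the estimate should come from fitting the fastest trap's traces.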